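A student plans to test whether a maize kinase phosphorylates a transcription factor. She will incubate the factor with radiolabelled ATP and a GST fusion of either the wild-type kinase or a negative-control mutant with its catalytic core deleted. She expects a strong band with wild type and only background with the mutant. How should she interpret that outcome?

**1. When can inactivity under one tag give an incomplete picture?**

It can do so when a small substitution leaves the catalytic machinery present and the aim is to judge that residue. The activation-loop mutant Y182F of Arabidopsis SnRK2.6 is nearly silent with GST but active with MBP, while wild type functions with both. Questions of that kind warrant comparing both fusions and testing rescue in plants.

**2. Does her mutant need the same treatment?**

It does not. Her control lacks the catalytic core, and no fusion partner can supply a missing active site. Its inactivity with GST can be taken at face value, so an MBP version would add nothing.

**3. What should she run and conclude?**

She should confirm the constructs by sequencing, check that both proteins are present, and use equal molar amounts with identical substrate, ATP and reaction times. She should then run the samples on one gel and subtract the control signal as background. Given reproducible labelling above that level, she should conclude that the GST-tagged kinase phosphorylates the factor in vitro.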